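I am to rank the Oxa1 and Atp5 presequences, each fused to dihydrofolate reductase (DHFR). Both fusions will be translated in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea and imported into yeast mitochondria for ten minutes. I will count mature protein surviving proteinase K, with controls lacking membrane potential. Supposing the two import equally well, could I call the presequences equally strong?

The obvious worry is protease-resistant DHFR posing as imported protein, but the controls without potential cover that. I am less comfortable about taking each protein out of its original mixture before measuring it. A preparative step removes loosely held material along with its intended target, and some samples suffer more than others. Microscopists meet this in cultured Toxoplasma cysts, where detergent meant to admit antibodies strips a protein from the rim of older cysts more readily than from young ones. Identical handling doesn't make samples comparable.

My loosely held material would be targeting factors from the lysate. Oxa1's strong presequence binds one, the co-chaperone TOMM34. Precipitation followed by urea lowers Oxa1-DHFR import, probably by removing such helpers, while it improves import with the weak Atp5 presequence. That can erase Oxa1's whole advantage, so a tie would describe only the denatured proteins.

For the ranking, I will leave both precursors in undiluted lysate. I will warm 50 µg of mitochondria per sample for ten minutes at 30°C with 2 mM each of ATP and NADH, then add lysate last, to 1% by volume, and mix immediately. Denatured portions of the same translations can run alongside, but urea stays out of my routine for any substrate not shown to benefit.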